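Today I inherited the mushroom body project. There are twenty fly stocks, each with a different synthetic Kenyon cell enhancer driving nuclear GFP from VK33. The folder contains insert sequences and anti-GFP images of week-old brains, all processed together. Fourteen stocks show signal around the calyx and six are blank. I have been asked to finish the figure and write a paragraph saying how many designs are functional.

My first impulse is to write "six inactive," but what do those images show? With only a GFP channel, I cannot see Kenyon cells unless the reporter is on. A stock in which they had vanished or become something else would give me the same blank picture. The sequences confirm the DNA, and the fourteen bright stocks confirm the staining. Neither tells me what cells the other six contain, and more GFP-only dissections would not either.

So I need a marker that owes nothing to the transgene. I will use mouse anti-Dachshund with rabbit anti-GFP and spectrally distinct secondaries, on roughly ten week-old brains per stock, with a bright stock alongside.

Dachshund labels other neurons too, so I must find the cell body clusters around each calyx by anatomy and scan them from top to bottom. Controls will set my expectations for cluster size and brightness. I will score both channels brain by brain.

If GFP sits in Dachshund-positive Kenyon cells, the design is active. If Dachshund looks normal and GFP is absent, I can say that no activity was detectable at this age. If both are gone, I have to call it inconclusive.

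For any such stock I will look at Dachshund elsewhere in the same brain. No signal anywhere means I restain. Signal elsewhere argues against a failed stain, so I would move on to DAPI, a second marker, lobe morphology and an independent transformant. Marker loss alone would let me suggest possible cell loss, without claiming death or blaming the enhancer. There is too little evidence to predict how many stocks this will affect. It could be none or all six.

The figure will show three categories with brain counts. My denominator stays at twenty, since removing unresolved stocks would flatter the designs.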